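Whenever you give a living thing an agent, you also give it a quantity of matter in a particular place, and that can have consequences whatever the agent was designed to do.

Take the tiny disks of lipid and protein that ferry a signaling molecule to cultured mouse blood stem cells. Empty disks can raise cell numbers too, for unknown reasons. Compare loaded disks with buffer, and you award that growth to the cargo.

Or take yeast with faulty sphingolipid synthesis, where the membrane-binding protein α-synuclein collects in spots. That looks special until you anchor ordinary fluorescent protein to the membrane and get spots again. In each case, a supposedly blank substitute does part of the job.

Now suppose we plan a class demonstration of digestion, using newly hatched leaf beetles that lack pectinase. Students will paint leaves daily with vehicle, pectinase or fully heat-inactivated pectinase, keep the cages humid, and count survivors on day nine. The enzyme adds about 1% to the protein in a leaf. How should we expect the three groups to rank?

The heated sample has lost its function and kept its substance, so we can't assume it equals nothing. It is our empty disk. And as with the anchored protein, location counts, for it sits in the open while the leaf's protein is walled away. Students treating it as a second blank would blame their heating, or overrate digestion.

The ranking is something we know from these beetles: active enzyme first, heated enzyme in between, vehicle last. A little reachable protein gives partial rescue, probably as nourishment. So plan around roughly 90%, 65% and 40%, with at least 60 larvae per group, more if they share cages. Add albumin at the same mass to show what any protein offers, and have students measure catalysis from the heated group upward.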